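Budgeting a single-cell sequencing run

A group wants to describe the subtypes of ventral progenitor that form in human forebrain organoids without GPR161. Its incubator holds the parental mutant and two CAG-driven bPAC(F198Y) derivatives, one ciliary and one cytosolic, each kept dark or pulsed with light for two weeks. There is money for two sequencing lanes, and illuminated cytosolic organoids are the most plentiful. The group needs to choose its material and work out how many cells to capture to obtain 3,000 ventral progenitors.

The tempting choice is to sequence the plentiful cytosolic organoids and assume the mutant's ventral fraction, but this risks a serious shortfall. Weeks of cAMP production suppress ventral fate even when the cyclase lies outside cilia. Choose the parental mutant and skip both illuminated bPAC lines. Because the size of the depletion is poorly established and batches vary, stain sibling organoids for NKX2.1 and NKX2.2 before committing. Divide 3,000 by the ventral fraction measured in the chosen group to obtain the number of usable cells required, then allow for capture losses.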